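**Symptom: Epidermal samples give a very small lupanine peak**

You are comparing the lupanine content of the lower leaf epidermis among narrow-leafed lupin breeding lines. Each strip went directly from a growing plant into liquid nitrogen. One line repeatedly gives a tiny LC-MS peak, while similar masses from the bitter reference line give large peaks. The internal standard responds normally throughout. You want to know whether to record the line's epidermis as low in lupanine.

**Likely cause:** The epidermis of this line really contains little lupanine. Peels give falsely low readings when they spend hours in medium, where they can lose nearly all their alkaloids. Your strips were frozen as they came off the plant, so that loss had no opportunity to occur. The reference line and internal standard also indicate that the assay is working.

**Action:** Quantify the samples in the ordinary way.

1. Confirm the peak at m/z 249.196 against the retention time of a lupanine standard.
2. Check the blanks for carryover from the bitter samples.
3. Divide the peak area by the internal standard area, convert it to an amount with your calibration curve, and divide by tissue mass.
4. Report the mean and spread across plants. If the peak is too small to quantify, report it as below the quantification limit.

Record the line as low in epidermal lupanine under these growth conditions. This measurement describes content, which is what you asked about, and the sampling needs no change.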